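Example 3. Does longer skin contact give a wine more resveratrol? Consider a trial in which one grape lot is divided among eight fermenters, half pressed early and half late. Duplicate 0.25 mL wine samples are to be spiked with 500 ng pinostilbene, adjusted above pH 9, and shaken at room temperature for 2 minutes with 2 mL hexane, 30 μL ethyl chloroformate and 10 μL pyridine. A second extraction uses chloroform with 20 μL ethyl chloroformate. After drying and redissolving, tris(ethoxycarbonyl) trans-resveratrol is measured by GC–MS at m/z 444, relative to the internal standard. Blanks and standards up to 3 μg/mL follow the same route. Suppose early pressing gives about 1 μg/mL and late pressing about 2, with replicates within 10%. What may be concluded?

The obvious reading is that longer skin contact doubled the resveratrol. The grapes came from one lot, each treatment had four fermenters, both concentrations lie within the calibration range, and the difference is far larger than the scatter. It also makes sense, because resveratrol is concentrated in the skins and dissolves out as alcohol accumulates.

What could undo this is incomplete derivatization. The ion at m/z 444 represents resveratrol with all three hydroxyl groups capped, so any molecules left with only one or two capped after two minutes would go uncounted. To create the observed difference, however, conversion relative to the internal standard would have to be twice as efficient in one set of wines as in the other.

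The chemistry gives little room for that. Above pH 9, with pyridine as catalyst, phenols react with ethyl chloroformate within seconds to about a minute. The first addition supplies roughly 300 μmol of reagent against 1 to 2 nmol of resveratrol and roughly 10 μmol of other phenolic groups, and the second supplies fresh reagent. Any consistent shortfall is shared by the standards and calibrates out. If the extra tannin in late-pressed wine did compete for reagent, it would tend to shrink the difference.

The obvious reading holds. For this grape lot and these conditions, late pressing roughly doubled the wine's free trans-resveratrol, from about 1 to about 2 μg/mL.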